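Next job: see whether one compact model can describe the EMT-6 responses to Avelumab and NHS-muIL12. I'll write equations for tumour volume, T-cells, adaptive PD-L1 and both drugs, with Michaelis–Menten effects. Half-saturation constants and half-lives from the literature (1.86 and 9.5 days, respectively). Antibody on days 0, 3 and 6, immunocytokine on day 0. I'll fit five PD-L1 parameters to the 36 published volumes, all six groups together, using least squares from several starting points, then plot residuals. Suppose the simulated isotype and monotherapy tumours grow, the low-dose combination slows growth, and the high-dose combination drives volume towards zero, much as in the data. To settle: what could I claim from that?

The obvious reading is that one compact model describes all six groups. Could errors in the borrowed half-lives or half-saturation constants undo that? Near an elimination threshold, a small change could flip the high-dose outcome if everything else stayed fixed. But I'm fitting to those outcomes, so modest errors would mostly be absorbed by shifts in the five PD-L1 parameters. That would matter if I treated the fitted values as measurements, whereas my question needs only one plausible parameter set that works. So the reading holds. Provided the residuals show no systematic misfit, I can claim that the model reproduces the control, monotherapy and dose-dependent combination responses with one shared parameter set.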